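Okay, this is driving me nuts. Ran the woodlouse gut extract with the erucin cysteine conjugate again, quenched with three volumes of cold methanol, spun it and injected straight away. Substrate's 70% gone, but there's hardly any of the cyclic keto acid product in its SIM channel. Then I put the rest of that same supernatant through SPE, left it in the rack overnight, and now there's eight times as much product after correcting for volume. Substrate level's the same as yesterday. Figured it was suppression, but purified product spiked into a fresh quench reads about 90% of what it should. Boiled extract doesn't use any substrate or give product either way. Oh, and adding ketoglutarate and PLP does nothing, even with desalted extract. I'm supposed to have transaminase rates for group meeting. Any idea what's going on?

Your enzyme is probably making an intermediate that your SIM misses. The likely one is the 4-amino form of your product, which keeps the cysteine nitrogen and can convert spontaneously during SPE, so the product doesn't establish transamination. With no response to ketoglutarate after desalting, I'd suspect an amino acid oxidase making an imine that cyclises, though that route is unproven.

Run a fresh quench in full scan, looking 0.984 Da below the product (m/z 279.03 versus 280.01 in negative mode), probably eluting earlier. Reinject overnight, with and without SPE. One peak should fall as the other rises. If it's absent, look for other peaks that fade. With 13C3,15N-cysteine conjugate, the amino form should gain four daltons and the product three.

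To test for an oxidase, compare substrate loss in air and under nitrogen, and look for peroxide with Amplex Red. Include a peroxide spike, since catalase and sulfur compounds can hide it. A transaminase with tightly bound PLP and another acceptor is less likely, but would be stimulated by pyruvate or glyoxylate and inhibited by 1 mM aminooxyacetate.

For group meeting, report substrate consumption rates against the boiled control, and leave the enzyme unnamed. Check that the amino form separates from the substrate, since its 34S peak also falls at m/z 281. At 70% conversion you're beyond initial rates, so take four or five time points below about 20%. If those losses are too small to measure well, let the quenched samples convert to a plateau and quantify product, checking the mass balance on a longer incubation.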